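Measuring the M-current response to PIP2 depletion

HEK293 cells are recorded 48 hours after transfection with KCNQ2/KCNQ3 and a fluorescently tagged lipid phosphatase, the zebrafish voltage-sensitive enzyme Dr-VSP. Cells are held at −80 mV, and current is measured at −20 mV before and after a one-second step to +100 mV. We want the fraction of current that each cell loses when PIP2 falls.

A cell's own starting current is a poor reference when the phosphatase has been working since transfection. That can happen with rapamycin-recruited enzymes such as Pseudojanin, which are always active and can nearly silence a sensitive channel before recruitment. Findings vary between labs, so anyone using those tools should check uninduced current density against a phosphatase-dead control.

Here the enzyme is Dr-VSP, which needs strong depolarisation to turn on. It is essentially off at the resting potential in culture, at the holding potential and during the test pulse. The ordinary within-cell ratio is therefore appropriate.

1. Choose cells by fluorescence and accept them on seal quality and stable access resistance. This confirms enzyme expression and keeps voltage errors from changing during the measurement.
2. Hold at −80 mV and begin at a fixed time after break-in, such as two minutes, so that all cells are similarly dialysed.
3. Give several test pulses to −20 mV and average their end-of-pulse currents. This provides the starting value and reveals any rundown.
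4. Step to +100 mV for one second to switch on the phosphatase.
5. Return to −20 mV and measure as soon as voltage-dependent gating has settled. PIP2 is resynthesised over seconds, so a late reading underestimates the effect.
6. Calculate fractional inhibition = 1 − (current after / current before), using leak-corrected values. Each cell serves as its own reference, which cancels differences in channel expression.
7. Follow recovery for about a minute, or until the current levels off. A return towards the starting value separates reversible depletion from a deteriorating recording.
8. Run the same protocol on cells expressing inactive Dr-VSP, to account for effects of the large voltage step itself.
9. Report mean inhibition, its spread and the number of cells, so readers can judge its precision. Interpret it as the response to acute PIP2 depletion.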